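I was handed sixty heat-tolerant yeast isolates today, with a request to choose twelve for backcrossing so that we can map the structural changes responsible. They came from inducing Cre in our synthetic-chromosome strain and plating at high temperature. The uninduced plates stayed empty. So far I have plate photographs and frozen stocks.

I need actual rearrangements before I can map any. Those empty plates only tell me that growth needed induction. Cells escaping recombination have an advantage, so most of my crosses could be wasted. That expectation has little evidence behind it, so I'll check ours.

I'll run PCR across loxPsym sites in random isolates and sequence several negatives. With p the PCR-positive share and q the rearranged share of sequenced negatives, my usable fraction is p + (1 − p)q. I'll cross only confirmed isolates. Any replacement screen will demand both heat tolerance and a heritable Cre-activated marker.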